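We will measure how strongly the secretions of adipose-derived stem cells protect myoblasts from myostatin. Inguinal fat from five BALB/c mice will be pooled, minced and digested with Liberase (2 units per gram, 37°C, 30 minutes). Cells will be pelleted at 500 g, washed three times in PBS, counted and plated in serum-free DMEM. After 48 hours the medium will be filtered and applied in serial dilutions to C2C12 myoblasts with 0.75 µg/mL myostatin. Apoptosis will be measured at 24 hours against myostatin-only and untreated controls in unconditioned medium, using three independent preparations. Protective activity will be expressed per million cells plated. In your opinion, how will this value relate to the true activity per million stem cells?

The value is a ratio, so it depends both on which cells produce the activity and on which cells are counted. Digesting fat and pelleting at 500 g removes the floating adipocytes and yields the stromal vascular fraction. This contains stem and progenitor cells alongside endothelial cells, macrophages, lymphocytes, pericytes and red cells. Three PBS washes remove the enzyme adequately, but do not separate these populations. Stem cells are normally enriched by adherence, medium changes and passaging, or by sorting, and none of those steps precedes the count here.

This is a large effect. Stromal progenitors commonly make up roughly 10 to 40% of the nucleated cells, depending on the preparation and definition. If they supplied all the protection, dividing by total cells would understate their activity by roughly 2.5- to 10-fold, and by more if red cells were counted. Freshly digested cells also attach and survive poorly without serum, which would lower the value further.

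The other cells also affect the numerator. Macrophages and endothelial cells can release survival factors, including IGF-1, as well as inflammatory cytokines that may harm myoblasts. Their net contribution is unknown, so dividing by the stem cell fraction would not reliably correct the result. Serial dilutions and independent preparations will improve precision, but all carry the same mixture, and the unconditioned controls cannot identify which cells are responsible.

I would expand the adherent cells in serum to passage 2 or 3, or sort the CD45-negative, CD31-negative, Sca-1-positive population. Confirm their identity, wash, condition in serum-free medium and count viable cells at collection.

As written, the experiment measures activity per million mixed stromal vascular cells. That will probably underestimate the true activity per million stem cells, possibly severalfold, although secretion by the other cells prevents it from being a strict lower bound.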